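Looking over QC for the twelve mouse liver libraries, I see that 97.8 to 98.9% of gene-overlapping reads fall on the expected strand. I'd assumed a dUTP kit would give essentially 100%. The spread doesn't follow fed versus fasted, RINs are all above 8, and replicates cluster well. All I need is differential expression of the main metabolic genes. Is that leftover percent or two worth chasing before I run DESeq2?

No, go ahead with DESeq2. Strand specificity of 98 to 99% is what a good dUTP library looks like. The remainder comes from real antisense transcription, overlapping genes, traces of genomic DNA and a little second strand that escapes removal. Since yours is low, consistent and unrelated to feeding, it won't meaningfully affect the main metabolic genes.

Just make sure you counted in the reverse orientation, which is -s 2 in featureCounts, --stranded=reverse in HTSeq, or the fourth column of STAR's gene counts. Give DESeq2 raw counts, set fed as the reference level, and include sex or preparation batch in the design if those vary.

For a quick biological check, Pck1, G6pc and Cpt1a should rise with fasting, while Fasn, Scd1 and Srebf1 should fall.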